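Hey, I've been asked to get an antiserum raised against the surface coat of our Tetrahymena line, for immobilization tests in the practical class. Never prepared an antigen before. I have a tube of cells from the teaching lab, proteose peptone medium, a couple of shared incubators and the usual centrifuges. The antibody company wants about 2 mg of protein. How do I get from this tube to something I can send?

I'd send washed whole cells, which raise good immobilizing sera. The main precaution is to grow them at the temperature the class will use, because Tetrahymena switches surface antigens with conditions. T. thermophila generally keeps one type between about 20 and 35 °C.

1. Pick the steadier incubator, set it to 28 °C (25 °C for T. pyriformis), and leave a min/max thermometer inside.
2. Grow a 10 ml starter, ideally from a single cell, and subculture twice.
3. Inoculate 200 ml of medium in a 2 liter flask and grow to about 200,000 cells per ml, usually two days.
4. Spin at 800 g for three minutes and wash three times in room temperature 10 mM Tris, pH 7.4. Decant promptly, before they swim out of the pellet.
5. Resuspend in 2 ml and run a BCA assay on a lysed sample. You should have well over 2 mg.
6. Freeze aliquots at 1 to 2 mg/ml and ship on dry ice, after confirming the company's buffer requirements.

Isolated cilia give a cleaner serum if you later want one for staining.

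Ask for preimmune serum as your control. Before class, heat both sera at 56 °C for 30 minutes to inactivate complement, then try doubling dilutions from 1:10 on live cells.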